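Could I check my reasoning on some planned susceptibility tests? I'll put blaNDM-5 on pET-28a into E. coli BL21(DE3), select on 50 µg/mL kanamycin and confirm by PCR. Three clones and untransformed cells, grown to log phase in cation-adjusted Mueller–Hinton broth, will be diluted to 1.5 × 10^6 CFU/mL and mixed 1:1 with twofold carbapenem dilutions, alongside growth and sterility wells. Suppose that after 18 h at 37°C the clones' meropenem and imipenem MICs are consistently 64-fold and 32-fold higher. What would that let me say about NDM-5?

An MIC records whether cells grow to visible turbidity, so the question is whether anything besides NDM-5 could let your clones grow in 32 to 64 times more carbapenem.

Your comparator lacks the vector and hasn't been through kanamycin selection. However, the vector's resistance enzyme is an aminoglycoside phosphotransferase, which doesn't act on carbapenems. Plasmid burden might move an MIC by about one dilution, whereas you have five or six, and the same chance resistance mutation in three clones never selected on a carbapenem is implausible. Without functional NDM-5, you would expect MICs close to the parent's. An empty-vector strain would be a tidy addition, but is very unlikely to change the reading.

I also considered expression, since you have a T7 construct and no IPTG. BL21(DE3) makes some T7 polymerase without induction, and a little of an efficient carbapenemase goes a long way. Low expression, or limited zinc in the broth, would tend to hide resistance, so these affect the size of the shift without explaining it away.

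Finally, a heavy inoculum can inflate MICs for β-lactamase producers. Your 1:1 mixing gives 7.5 × 10^5 CFU/mL, towards the top of the usual range but within it, and it is the same for both strains.

You could say that blaNDM-5 is sufficient to reduce susceptibility to both meropenem and imipenem substantially in BL21(DE3), raising MICs 64-fold and 32-fold under these conditions, as expected for an active carbapenemase. Report the absolute MICs too, because any comparison with breakpoints depends on them, and the values won't necessarily carry over to clinical isolates. I wouldn't infer a preference for meropenem, as the difference is a single dilution and the drugs start from different baselines. If you want to tie the effect to metal-dependent activity, reversal by EDTA would be a simple confirmation.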